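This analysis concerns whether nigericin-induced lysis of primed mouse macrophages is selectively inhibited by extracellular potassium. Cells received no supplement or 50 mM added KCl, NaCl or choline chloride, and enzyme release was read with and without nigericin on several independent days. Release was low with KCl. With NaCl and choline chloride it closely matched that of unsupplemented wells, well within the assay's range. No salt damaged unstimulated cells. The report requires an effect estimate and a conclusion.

Compare KCl directly with each control at the single dose already tested. We will subtract the corresponding nigericin-free background, express release as a percentage of detergent lysis, and average technical replicates within each day. A linear model with salt as a factor and day as a block will estimate the two contrasts, with 95% confidence intervals adjusted for multiplicity. Each control's difference from unsupplemented medium will also be reported.

A single concentration can mislead when the comparison salts are themselves strongly protective, as can happen in killing by amoebae. All treatments then crowd near zero lysis, and dilution series are needed to reveal differences in potency. In these macrophages, sodium and choline left lysis at its usual level. There is no shared protection to obscure the contrast, and further doses are unnecessary for this question.

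If both intervals show lower lysis with KCl, we will conclude that protection at 50 mM is potassium selective and is not explained by added chloride or osmolarity. Whether potassium loss precedes lysis will require a separate time course.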